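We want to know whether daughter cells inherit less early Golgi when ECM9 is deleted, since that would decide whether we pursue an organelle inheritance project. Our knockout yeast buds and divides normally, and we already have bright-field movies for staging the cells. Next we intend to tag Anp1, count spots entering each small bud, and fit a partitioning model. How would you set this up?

Spot counts arise when recycling keeps enough labeled enzyme in each cisterna to detect it. In ecm9Δ, Golgi levels of Anp1 and Mnn9 are low, so your model could read unlabeled cisternae as failed inheritance. Tagging either may also yield no strain, even though your cells divide normally. Use a protein outside mannosylation instead, starting with Yol107w-3×EGFP, which is tolerated in this knockout. Its cis specificity needs confirming against Anp1 in wild type. Fit the model only after checking whole-cell and spot brightness in both genotypes.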